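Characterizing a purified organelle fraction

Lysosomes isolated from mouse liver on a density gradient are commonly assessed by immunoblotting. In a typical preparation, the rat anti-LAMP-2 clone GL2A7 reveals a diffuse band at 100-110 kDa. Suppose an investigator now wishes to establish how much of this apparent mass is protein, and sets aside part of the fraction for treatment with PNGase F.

This measurement calls for a change of antibody. Although the digested protein should migrate at roughly 40-50 kDa, GL2A7 is expected to leave that lane empty. Its epitope may require a glycan, or may be spoiled when the enzyme converts glycosylated asparagine to aspartate. The evidence is limited and laboratories disagree, so test the clone on your own fraction.

First obtain an antibody validated on deglycosylated mouse LAMP-2. One directed at the cytoplasmic tail is a good candidate, provided it matches an isoform in the tissue. Next, denature and incubate two aliquots identically, omitting enzyme from one. Probe replicate blots with the new antibody, GL2A7 and the LAMP-1 clone C54H11, which tolerates digestion.

If GL2A7 detects only the mock aliquot while LAMP-1 remains strong and shifts, lost recognition is likely. A product detected by the new antibody confirms it. If the mock signal also vanishes, investigate handling or proteolysis.

Finally, compare the product with the mature residue count multiplied by 0.11 kDa, remembering that O-glycans remain attached and add mass.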